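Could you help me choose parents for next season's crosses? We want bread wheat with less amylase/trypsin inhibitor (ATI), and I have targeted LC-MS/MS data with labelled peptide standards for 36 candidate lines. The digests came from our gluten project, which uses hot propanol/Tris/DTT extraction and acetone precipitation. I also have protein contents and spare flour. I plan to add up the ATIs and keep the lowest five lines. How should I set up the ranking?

Remeasure the flour with an ammonium bicarbonate extraction before you rank anything. Your workflow recovers bulk protein well but tends to give lower totals of the salt-soluble ATIs. It especially misses 0.19, 0.53 and the amylase/subtilisin inhibitor WASI, while CM2, CM16 and CM17 come out about the same. A line rich in 0.19 could therefore look like an excellent low-ATI parent. The shortfall depends on composition, so a single multiplier cannot repair your table, and labelled peptides do not correct it.

1. Run several contrasting lines in replicate through your workflow and the one below, comparing each ATI. Evidence from different laboratories is mixed, so confirm the advantage before committing all 36. To locate losses, assay the acetone supernatant and re-extract the residue.
2. Extract 50 mg of flour twice at room temperature, each time for 30 minutes in 0.5 mL of 50 mM ammonium bicarbonate, pH 7.8. Pool and vacuum-dry the supernatants.
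3. Dissolve the material in equal volumes of Tris buffer (pH 8.5) and 1-propanol. Add labelled peptides, reduce, alkylate, dry and digest overnight with trypsin.
4. Inspect peptide specificity by hand, because wheat databases are redundant. With absolute calibration, obtain 0.19 by subtracting moles of a 0.53-specific peptide from moles of the peptides they share. Include durum flour, which should show little or no 0.19, CM1 or CM17.
5. Multiply each ATI's nanomoles in the whole extract by its mass in kDa, and divide by milligrams of flour to get mg/g. Add these values for each line.
6. Calculate ATI per total protein too, so that you do not merely select low-protein wheat.
7. Rank the lines on replicate means from one identical extraction procedure, and retest those close to fifth place.

Treat the new figures as extractable ATI, since bicarbonate has not been shown to recover everything.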